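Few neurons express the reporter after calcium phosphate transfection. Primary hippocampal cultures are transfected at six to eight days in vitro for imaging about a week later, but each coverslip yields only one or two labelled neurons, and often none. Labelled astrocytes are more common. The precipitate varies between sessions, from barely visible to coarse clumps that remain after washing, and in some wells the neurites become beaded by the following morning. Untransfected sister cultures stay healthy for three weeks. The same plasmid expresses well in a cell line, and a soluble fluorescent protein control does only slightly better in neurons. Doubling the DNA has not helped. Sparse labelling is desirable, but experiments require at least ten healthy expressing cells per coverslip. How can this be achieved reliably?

The likeliest problem is an inconsistent precipitate. Too little delivers no DNA, while coarse clumps survive washing and damage neurites. The poor soluble control also points to delivery, and extra DNA can make precipitation worse, so return to your original amount.

Start with the 2x HEPES-buffered saline, because small pH differences greatly change particle size. Make batches at pH 7.00, 7.05, 7.10 and 7.15, test them on sister coverslips with the soluble fluorescent protein, and freeze the winner in single-use aliquots. For each well of a 24-well plate, try 1 to 2 µg of endotoxin-free DNA in 25 µL of 250 mM calcium chloride. Add this to 25 µL of buffer in small portions with gentle mixing, then wait a fixed 15 minutes at room temperature. You want an even dusting like fine sand. If it clumps, shorten the wait.

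Next, control exposure and removal. Save the conditioned medium and transfect in 0.5 mL of pre-equilibrated, serum-free medium for 45 to 60 minutes. Handle one plate at a time, since medium turns alkaline on the bench and coarsens the precipitate. Then dissolve the remaining particles for 15 to 20 minutes in wash medium pre-equilibrated in 10% CO2, check that they have gone, and return the conditioned medium. If neurites still bead despite clean washing, suspect excitotoxicity and include 1 mM kynurenic acid with 10 mM magnesium chloride during transfection.

Count healthy labelled neurons after two days and again at imaging age. Few at both times means delivery still needs work, whereas a large fall suggests toxicity. If only the reporter shows that fall, reduce its dose with empty vector. A synapsin promoter will largely remove astrocyte labelling, although it won't improve uptake.

If two rounds of optimisation don't reach ten cells, switch to low-dose lentivirus or AAV, titrated for sparse labelling. Lipofectamine 2000 is quicker to try, though it can also be toxic, and nucleofection at plating works well if you dilute the cells with untransfected neurons.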